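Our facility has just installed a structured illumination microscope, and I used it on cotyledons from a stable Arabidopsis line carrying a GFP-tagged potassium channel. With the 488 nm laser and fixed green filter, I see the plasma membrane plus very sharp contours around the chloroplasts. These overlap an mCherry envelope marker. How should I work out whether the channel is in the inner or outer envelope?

Find out what emits those contours before choosing between membranes. Chloroplast autofluorescence can pass a green filter and look like an envelope, although chlorophyll emits mainly red light. Better resolution does not remove it, and marker overlap shows only where the light originates.

Start by imaging seedlings without GFP, keeping power, exposure, reconstruction and display identical. Evidence for this artifact is qualitative and limited, so its brightness on your instrument needs measuring.

For the decisive test, take your line to a fluorescence lifetime microscope. In the green channel, compare the contours with chloroplast interiors and with stretches of plasma membrane away from chloroplasts. GFP usually has a lifetime of 2–3 ns and the background generally decays faster, but rely on your internal references. A spectral confocal is the alternative, using GFP and unlabeled chloroplast spectra for unmixing.

If the contours contain GFP, move on to immunogold labeling to separate envelope signal from neighboring membranes and cytosol. Otherwise, report the plasma membrane alone, noting that an envelope pool below detection remains possible.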